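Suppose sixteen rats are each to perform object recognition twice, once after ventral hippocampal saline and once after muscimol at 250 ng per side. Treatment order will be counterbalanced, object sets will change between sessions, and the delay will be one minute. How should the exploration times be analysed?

Any drug present during learning may lower a memory score by disturbing performance. Ventral picrotoxin is an example: 150 or even 100 ng per side can provoke seizure-related signs in most rats and curtail sampling without added stress, offering leading explanations for apparent forgetting. Reports are mixed, so its users should check their own animals.

Those seizure signs, however, require a loss of inhibition. Muscimol activates the GABA-A receptors that picrotoxin blocks, so no added seizure analysis is needed.

Apply the ordinary exclusion of under five seconds' exploration in either phase. Compare discrimination indices within rats, then test the treatment-by-object interaction on raw times. Interpret spared performance as applying to the ventral region only, because dorsal inactivation can impair recognition at this same delay.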